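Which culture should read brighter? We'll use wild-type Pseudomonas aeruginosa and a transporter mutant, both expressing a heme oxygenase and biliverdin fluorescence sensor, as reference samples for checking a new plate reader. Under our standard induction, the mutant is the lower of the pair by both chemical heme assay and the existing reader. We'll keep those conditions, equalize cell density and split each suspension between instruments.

Most people would first worry about unequal cell numbers, but you're matching density. The more interesting feature is that your sensor consumes its target. A probe like that can reshape a living pool differently in each genotype. With this one, even uninduced, a mutant can rank below wild type despite ranking above it without the sensor, possibly owing to leaky expression.

That misleads only when the result is taken to describe the deletion alone. You are testing whether two instruments agree on the same suspensions, so the sensor-carrying cells are exactly what you want to measure. Whatever the enzyme has done to them, both readers receive it equally.

Expect wild type to be brighter. Read the split samples together at matching wavelengths, subtract your usual blanks, and compare the mutant-to-wild-type ratio between instruments.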